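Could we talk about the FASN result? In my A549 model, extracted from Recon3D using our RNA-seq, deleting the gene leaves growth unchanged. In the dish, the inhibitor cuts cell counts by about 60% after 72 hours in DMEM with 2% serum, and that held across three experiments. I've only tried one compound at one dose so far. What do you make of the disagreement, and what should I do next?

My best bet is that the model imports lipids that are scarce in 2% serum, making FASN dispensable. It could also have an internal bypass, and one compound at one dose leaves off-target toxicity open. I would work in this order:

1. Confirm that deleting FASN actually closes its reactions. An "or" in a gene rule can keep them active, in which case block them directly.
2. Close fatty acid, lipoprotein and other lipid uptakes and sinks. If the wild type stops growing, check the generic acyl groups Rtotal, Rtotal2 and Rtotal3. Recon3D 3.01 cannot make them and draws them from a triglyceride sink, bypassing FASN. Keep that sink closed, pool real acyl-CoAs that your model can make into Rtotal-CoA, keeping CoA balanced, and make the three forms interconvertible. Then reopen only what the wild type still needs. If the deletion now reduces growth, set small uptake limits reflecting your serum. Otherwise, trace palmitate production with parsimonious FBA, looking for mitochondrial synthesis or reversed beta-oxidation, and constrain unrealistic routes.
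3. Run six to eight inhibitor doses with and without 25 to 50 µM palmitate bound to BSA. Include matched BSA and palmitate-only controls, since albumin binds drugs and palmitate can be toxic. Rescue strongly supports an effect through FASN.
4. If rescue fails, try an unrelated inhibitor, such as TVB-2640 or GSK2194069, or FASN knockdown. This matters especially if you used C75, cerulenin or orlistat, which have other targets.

Include a day-zero count so that you can compare growth rates. With a 24-hour doubling time, 60% fewer cells at 72 hours means growth is only about 44% slower, so the model need not predict lethality.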